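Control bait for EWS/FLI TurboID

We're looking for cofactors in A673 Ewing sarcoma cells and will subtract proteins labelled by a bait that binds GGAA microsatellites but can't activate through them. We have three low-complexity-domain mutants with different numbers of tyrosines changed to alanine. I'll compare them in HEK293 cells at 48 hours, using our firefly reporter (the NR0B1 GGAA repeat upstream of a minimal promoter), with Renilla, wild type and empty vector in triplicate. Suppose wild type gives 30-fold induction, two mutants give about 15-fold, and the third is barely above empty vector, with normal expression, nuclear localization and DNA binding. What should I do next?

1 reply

The two 15-fold mutants keep half the activity, so they probably still recruit much of what you want to find. That leaves the third, and the question is whether it will be a clean background in the cells where you do the labelling.

The usual trivial reasons for a dead reporter are covered by your expression, localization and binding results, and a drop from 30-fold to nearly nothing is far beyond triplicate scatter. I wouldn't worry about the substitutions removing biotinylation sites either. TurboID's activated biotin reacts with lysines, and you are measuring the neighbours anyway.

What does concern me is where that protein ends up in A673. HEK293 cells have no EWS/FLI, but A673 cells do, and a GGAA microsatellite holds several molecules side by side. A mutant that binds normally could sit next to endogenous fusion protein and biotinylate the cofactors its active neighbour recruited. Subtraction would then remove your best hits. Alternatively, it could displace enough endogenous protein to change the state of the control cells. Your reporter can reveal neither effect. It also uses a plasmid with a minimal promoter, so a mutant that fails there might retain activity at long chromosomal repeats with Ewing cell partners available.

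I would therefore take the third mutant into an A673 knockdown and rescue before any mass spectrometry. Deplete endogenous EWS/FLI through the FLI1 3′ UTR, which your constructs should lack, and express the actual wild-type and mutant TurboID fusions at matched, near-endogenous levels, alongside empty vector. Measure NR0B1 and a few other microsatellite-driven transcripts, and confirm by ChIP-qPCR that the mutant still occupies those repeats.

If wild type restores transcription while the mutant binds without restoring it, do the labelling in that same depleted background, soon after knockdown so the two populations have little time to diverge. I'm fairly confident the third is your best candidate, but oversubtraction in unmodified A673 is too plausible to gamble the proteomics on.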